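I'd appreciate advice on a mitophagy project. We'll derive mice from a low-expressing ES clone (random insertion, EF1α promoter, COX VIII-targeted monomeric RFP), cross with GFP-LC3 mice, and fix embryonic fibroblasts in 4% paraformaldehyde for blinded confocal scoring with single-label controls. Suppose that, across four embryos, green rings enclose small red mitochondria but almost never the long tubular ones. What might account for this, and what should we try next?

Your red channel reports where folded RFP is, and a green ring reports LC3 on a curved membrane, so the first question is whether the enclosed objects are really mitochondria. Incomplete import or mistargeting could put RFP elsewhere, but the COX VIII presequence is efficient, and low expression of a monomeric protein limits both import overload and aggregation. Failed import would mainly give a cytosolic and nuclear haze. Crisp red tubules against a dark background would make this an unlikely explanation, and your single-label controls cover bleed-through.

A closer mimic is RFP surviving in lysosomes, since it tolerates acid and proteases fairly well. Some small red dots could therefore be remnants of earlier turnover. However, if no mitochondria were being engulfed, you would expect mostly empty green rings and separate red dots, with occasional overlap. Red objects repeatedly centred within rings through a z-stack are harder to explain that way, especially as mature autolysosomes lose most of their LC3 outline. Remnants could inflate the count, but are unlikely to produce the whole pattern.

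The likeliest explanation is that autophagosomes take up mitochondria as small fragments. They are typically about 0.5–1.5 µm across, so a tubule several micrometres long will not fit unless a piece separates. Fixed images cannot tell you whether fragments form beforehand or pinch off during engulfment, or whether damaged ones are being selected.

I would first stain for TOM20 or a native matrix protein in far red, with LAMP1 in parallel samples, to confirm the cargo. Then image live cells to establish the order of fission and ring formation, and compare cells with and without a short bafilomycin treatment to check flux. Finally, inhibit fission with Drp1 knockdown or Drp1 K38A, scoring engulfment relative to both mitochondrial mass and total autophagosomes. A selective fall would support a need for Drp1-driven fragmentation, while persistence would suggest that pieces separate by another route.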